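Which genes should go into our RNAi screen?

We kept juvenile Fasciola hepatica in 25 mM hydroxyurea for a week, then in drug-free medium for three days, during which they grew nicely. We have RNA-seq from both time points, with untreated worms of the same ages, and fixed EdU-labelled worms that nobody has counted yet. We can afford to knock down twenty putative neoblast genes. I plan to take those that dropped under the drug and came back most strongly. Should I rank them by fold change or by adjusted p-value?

Best answer: Change the filter first, because it could discard the genes you want. After that exposure, worms can resume growing while EdU-positive nuclei remain scarce, so neoblast transcripts should still be low on day ten. Strong rebounders more likely reflect growth or relief from drug stress.

Divide each readout by its age-matched control. Pick genes that fall with nanos and argonaute and stay low while those markers and EdU do. Evidence for this lack of recovery is limited, so count your fixed worms. Require rebound only if labelling has actually returned.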